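Does a failed deletion mean that a bigger one will fail too? With regulatory RNA elements, it needn't. Successive trims can weaken an element until a whole hairpin has gone, whereupon activity returns, possibly because nothing remains to mispair with the working core.

Proteins can behave similarly. Cutting partway into a region may destroy activity that is partly recovered by deleting all of it, perhaps because the unfinished piece obstructs the rest. Damage need not increase with the amount removed.

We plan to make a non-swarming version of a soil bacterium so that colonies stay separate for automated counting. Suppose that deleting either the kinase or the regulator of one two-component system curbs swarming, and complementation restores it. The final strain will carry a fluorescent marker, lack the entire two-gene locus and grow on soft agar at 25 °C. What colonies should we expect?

This extrapolates from partial removal to complete removal, which also eliminates any interfering remnant. Like the leftover RNA or protein piece, the remaining partner may be what holds each single mutant back. Expecting compact colonies could thus cost us a set of overrun plates.

The outcome is open. On limited evidence, a double mutant can swarm normally despite two defective, complementable singles. Before adopting it:

1. Compare the unmarked double with both singles and the wild type on the counting agar.
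2. If it swarms poorly, confirm rescue with both genes before calling the system required.
3. If it swarms normally, return each gene alone. A renewed defect implicates the unpartnered protein.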